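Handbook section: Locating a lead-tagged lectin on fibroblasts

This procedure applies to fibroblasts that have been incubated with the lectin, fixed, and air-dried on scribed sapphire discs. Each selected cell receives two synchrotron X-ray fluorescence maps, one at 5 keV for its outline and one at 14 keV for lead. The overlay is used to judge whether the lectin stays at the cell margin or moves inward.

1. Photograph each cell to preserve its unexposed shape.
2. Map lead first, because 5 keV exposure can contract even fixed, dried cells. Surface lectin mapped afterwards could look internal, and aligning on scribe marks would remove only drift.
3. Run the 5 keV outline scan last, with the briefest usable dwell, since the cell may contract while it runs.
4. Photograph again and compare sizes, because this effect is not seen in every laboratory. If the edge has moved by more than about a beam width, use the starting photograph's outline.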